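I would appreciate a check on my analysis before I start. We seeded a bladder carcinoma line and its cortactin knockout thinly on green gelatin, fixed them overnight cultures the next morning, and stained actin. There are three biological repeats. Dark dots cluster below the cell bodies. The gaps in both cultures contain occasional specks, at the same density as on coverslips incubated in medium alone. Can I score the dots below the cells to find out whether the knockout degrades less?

Yes, scoring below the cells is enough here. It falls short when secreted protease makes holes elsewhere, since those can change far more than the holes underneath and must be counted separately. Your gaps have no more specks than your medium-only coverslips, which leaves no distant activity to explain.

Outline the cells from actin and count the underlying dots blind. For each repeat, report the percentage of cells with dots and the number of dots per degrading cell. Then compare the two lines across the three repeats.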